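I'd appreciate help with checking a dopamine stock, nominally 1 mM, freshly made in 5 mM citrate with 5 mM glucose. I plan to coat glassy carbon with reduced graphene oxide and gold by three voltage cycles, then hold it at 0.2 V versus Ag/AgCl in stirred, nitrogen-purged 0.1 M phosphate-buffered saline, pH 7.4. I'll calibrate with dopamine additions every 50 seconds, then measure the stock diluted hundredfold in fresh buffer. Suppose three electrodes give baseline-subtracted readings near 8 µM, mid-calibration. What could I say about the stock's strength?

At 0.2 V, your electrode oxidises dopamine to its quinone, and with steady stirring the current is proportional to concentration. Anything else oxidised at that potential would also be counted as dopamine, so the additives deserve a thought, particularly since gold can catalyse glucose oxidation.

After dilution, glucose and citrate are each only 50 µM. Glucose oxidation on gold is sluggish at neutral pH and strongly suppressed by the chloride in saline, while citrate is essentially inactive at this potential and too dilute to shift the buffer's pH. Neither should contribute appreciably. The fresh stock and nitrogen purge also keep air oxidation small during the measurement.

You can therefore multiply 8 µM by 100 and report that the stock contains about 0.8 mM dopamine, roughly 20% below nominal. Give the mean and standard deviation from the three electrodes, each read against its own calibration, and use the measured concentration for subsequent dilutions.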